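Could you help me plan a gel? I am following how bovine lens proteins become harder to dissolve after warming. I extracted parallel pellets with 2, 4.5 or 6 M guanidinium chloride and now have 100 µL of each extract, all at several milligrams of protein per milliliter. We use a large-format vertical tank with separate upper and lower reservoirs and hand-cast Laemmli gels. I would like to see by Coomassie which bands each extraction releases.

Adjust all your extracts to 3 M guanidinium, load them without cleanup, and interrupt the run early to flush the wells and change the buffer. Guanidinium precipitates dodecyl sulfate and upsets stacking, so an ordinary run would leave you with clogged wells, and your unequal salt levels could distort the very comparison you want. Enough protein still enters the gel to give readable bands, probably by moving in early while the solid stays behind.

1. Match the salt. For volume V at molarity C, add V(3 − C)/5 of 8 M guanidinium chloride below 3 M, or V(C/3 − 1) of water above it. Your 2 M extract needs 20 µL of stock, the 4.5 M extract needs 50 µL of water, and the 6 M extract needs 100 µL of water. Allow for these dilutions when calculating loads.
2. Combine four volumes of extract with one of 5× Laemmli buffer, boil, and load promptly.
3. Apply 80 V until you see both precipitate in the wells and dye inside the stacking gel. Go by these signs, because flushing sooner can wash your sample away.
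4. Turn off the power, flush each well with running buffer, and replace the buffer in the upper reservoir. This removes the deposit and excess salt.
5. Complete the run at your normal settings and stain.

You should look for equal lane widths and distinct bands from top to bottom. For warped lanes, recheck the salt arithmetic and load less volume. For weak ones, check the protein input and flush a little later. Keep ethanol precipitation for persistent trouble or extracts that prove too dilute.

The supporting evidence is limited and recovery is unmeasured, so first run a known protein mixture with and without guanidinium, several lanes apart, in your tank. That will expose losses or shifts before you attribute them to extraction.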